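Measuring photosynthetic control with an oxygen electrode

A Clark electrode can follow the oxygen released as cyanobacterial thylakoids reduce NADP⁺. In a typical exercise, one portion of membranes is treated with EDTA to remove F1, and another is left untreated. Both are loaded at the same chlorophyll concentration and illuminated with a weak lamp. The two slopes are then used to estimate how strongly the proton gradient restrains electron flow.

Add purified phycobilisomes to both portions before comparing slopes. EDTA dislodges these antennae together with F1, so under weak illumination a roughly twofold stimulation can shrink to about a third above control.

After stripping with 10 mM EDTA, wash into buffer containing 10 mM MgCl₂. Per milliliter, incubate 5 µg chlorophyll with phycobilisomes (about 18 µg phycocyanin and 9 µg allophycocyanin) for 20 minutes in darkness at room temperature, then pellet. Increase the addition until the slope stops steepening. It should approach that of reconstituted, unstripped membranes uncoupled with 5 µM FCCP.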